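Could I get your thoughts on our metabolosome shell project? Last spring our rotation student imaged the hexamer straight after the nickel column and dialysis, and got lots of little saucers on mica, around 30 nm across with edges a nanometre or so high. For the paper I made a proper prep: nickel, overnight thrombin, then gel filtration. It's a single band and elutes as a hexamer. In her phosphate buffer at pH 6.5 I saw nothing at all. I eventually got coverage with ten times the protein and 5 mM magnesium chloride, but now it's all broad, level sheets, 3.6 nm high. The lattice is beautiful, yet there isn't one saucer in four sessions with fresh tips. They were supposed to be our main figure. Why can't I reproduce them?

My best bet is that the saucers depended on the His tag, which her protein kept and your thrombin removed. At pH 6.5 the partly charged tags bind negative mica, probably as flexible tethers that leave the sheet room to bend. Without them you need magnesium and more protein, and direct adhesion can pull the sheet flat. Your 3.6 nm is just what a single hexamer layer lying on mica should give.

Alternatively, gel filtration may have removed preformed saucers or a contaminant such as lipid, or the magnesium and higher concentration may themselves favour flat sheets.

Make one prep her way and split it, incubating overnight with and without thrombin. Confirm cleavage on a gel, then image both under her conditions and yours, along with any of her surviving stock. Tethered layers should stand slightly taller. Gel filter some uncut protein too, and image the void and hexamer fractions.

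If saucers vanish on cleavage, it's the tag. If they appear only in the void, they are preformed assemblies or contaminants, and if they vanish only under your conditions, it's the deposition. Negative-stain EM can show whether they exist without mica, though it may flatten them too.

Saucers that need the tag could still be your main figure. Check that they survive a different linker or a short lysine tag, and that a related hexamer with the same tag stays flat. Show your sheets alongside, and remember that curvature on mica does not prove curvature in cells.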